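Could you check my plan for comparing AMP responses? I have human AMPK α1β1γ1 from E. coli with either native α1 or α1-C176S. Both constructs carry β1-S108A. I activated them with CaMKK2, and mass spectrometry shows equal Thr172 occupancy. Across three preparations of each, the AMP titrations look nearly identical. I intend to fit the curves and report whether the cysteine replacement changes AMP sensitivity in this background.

Your direct comparison is appropriate. C176S can confound activator assays when the reference enzyme autophosphorylates β1-Ser108 in bacteria and the mutant does not, leaving their drug pockets in different states. Both of your complexes have alanine at position 108, so neither can carry that phosphate. Their Thr172 occupancy also matches, and no further treatment is needed.

Subtract the no-enzyme blank, use rates from the linear part of each reaction, and keep ATP constant because it affects the apparent AMP sensitivity. Divide each rate by that preparation's rate without AMP. Over the rising portion and plateau, fit:

Fold activation = 1 + (Fmax − 1) × [AMP] / (EC50 + [AMP]).

Here Fmax is maximal fold activation, and EC50 is the concentration giving half the maximal increase. Fit each preparation separately, then compare Fmax and log EC50 between variants, using preparations as replicates. Report basal specific activities too. If the confidence intervals exclude differences large enough to matter, conclude that C176S preserves AMP sensitivity in the S108A background.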